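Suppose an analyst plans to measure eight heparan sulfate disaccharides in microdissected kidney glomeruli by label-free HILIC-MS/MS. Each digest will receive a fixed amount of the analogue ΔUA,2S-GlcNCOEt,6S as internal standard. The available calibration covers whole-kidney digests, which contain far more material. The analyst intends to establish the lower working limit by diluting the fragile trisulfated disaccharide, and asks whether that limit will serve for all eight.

Each disaccharide needs its own limit. In this kind of assay, ΔUA,2S-GlcNAc,6S can become unmeasurable while all the others, including the trisulfated species, still give measurable signals. The evidence is limited, and the size of the gap is not established. Background from the internal standard is the likely cause, although carry-over or contamination could also explain it.

Before any concentrated standard, inject a solvent blank and then the internal standard alone at its working level. Follow with a mixture delivering 0.025 pmol of each disaccharide, with and without the spike. Use triplicates where possible, and inspect every channel.

Analyte signal in the spiked blank but not the solvent blank implicates the spike. First try a smaller amount, which may cost precision, or another lot or different transitions. Signal in both blanks points to carry-over or contamination. With clean blanks, suspect ion suppression if the spike weakens the analyte, and sulfate loss, adducts, adsorption or poor ionisation if it is weak even unspiked.

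Where background persists, set reporting limits from replicate spiked blanks. If the blanks are clean and the spiked low mixture is measurable, keep the method for the glomeruli.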